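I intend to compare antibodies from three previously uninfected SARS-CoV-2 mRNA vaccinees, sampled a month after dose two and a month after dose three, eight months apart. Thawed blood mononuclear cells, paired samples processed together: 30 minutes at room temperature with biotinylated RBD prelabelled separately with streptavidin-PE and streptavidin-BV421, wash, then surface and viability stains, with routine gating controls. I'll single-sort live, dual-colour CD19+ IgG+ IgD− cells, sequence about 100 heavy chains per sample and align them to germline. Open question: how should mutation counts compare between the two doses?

Counts should be higher after dose three, as a rough estimate 15–20 nucleotide changes per heavy-chain V gene against 5–10 after dose two, with overlapping distributions. Germinal centres keep adding mutations for months, and the booster recalls the resulting memory cells.

Could cells that don't recognise RBD blur this? They would need to form a large share of the sort to shift the medians much. Requiring both colours excludes fluorophore binders, and viability gating removes sticky dead cells. Streptavidin binders can pass, but should be a small minority so soon after vaccination, with similar mutation loads at both dates. I'll compare medians within each donor, expecting a rise in all three.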